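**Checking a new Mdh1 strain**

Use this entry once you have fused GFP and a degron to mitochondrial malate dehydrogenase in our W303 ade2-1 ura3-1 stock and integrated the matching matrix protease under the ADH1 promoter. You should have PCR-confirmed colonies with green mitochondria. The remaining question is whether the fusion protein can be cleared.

1. **Make medium whose adenine will run out.** Combine 19 mg/L adenine with 2% glucose, 0.67% yeast nitrogen base without amino acids, 380 mg/L leucine, 76 mg/L of every other standard amino acid, 76 mg/L uracil and 7.6 mg/L para-aminobenzoic acid. Although mf-Lon protease is expressed constantly, degradation appears only as adenine becomes scarce and growth slows. Supplemented YPD can make a good clone look defective.
2. **Leave the culture for 16–18 hours.** Shake a fresh colony in 5 mL in a 50 mL tube at 30°C and 180 rpm. Skip the usual morning dilution, since exponential cells keep their signal.
3. **Let it turn red.** The colour signals adenine depletion, and suppressing it with extra adenine also suppresses degradation.
4. **Image GFP beside equally aged strains lacking the protease or degron.** Untagged mitochondrial GFP gets brighter during induction, so timing must match. Vacuolar fluorescence in the mCherry channel comes from pigment.
5. **Include a high-adenine culture.** This uninduced control checks the dependence for Mdh1, since the evidence comes mostly from W303 reporter images.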